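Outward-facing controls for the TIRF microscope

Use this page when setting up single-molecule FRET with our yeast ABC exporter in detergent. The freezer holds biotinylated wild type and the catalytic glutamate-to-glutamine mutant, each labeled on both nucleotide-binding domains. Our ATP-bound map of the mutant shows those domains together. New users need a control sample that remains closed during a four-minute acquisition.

1. Prepare three chambers containing mutant, wild type plus 1 mM orthovanadate, and wild type alone. Either trap can fail. The mutation holds some transporters shut for many minutes and others no longer than normal, while vanadate leaves some largely open.

2. Maintain 5 mM Mg-ATP and saturating substrate in each, so opened molecules can close again.

3. Wait until the high-FRET fraction stops rising in fresh fields, because trapping may take many turnovers. Ten to twenty minutes is only an untested first guess.

4. Try 300 ms frames at low power, since brief traces disguise cycling.

5. Measure both closed occupancy and dwell time. This matters most, because our map cannot reveal how often molecules reopen. Report those that never close separately.

6. Obtain k_bleach from irreversible losses only, then calculate 1/τ_closed = 1/τ_observed − k_bleach, because bleaching also ends dwells.

7. Choose a trap that clearly outlasts wild type alone. Holding half the molecules for four minutes takes about a 350-second lifetime. Failing that, use individual closed segments, censored at opening.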